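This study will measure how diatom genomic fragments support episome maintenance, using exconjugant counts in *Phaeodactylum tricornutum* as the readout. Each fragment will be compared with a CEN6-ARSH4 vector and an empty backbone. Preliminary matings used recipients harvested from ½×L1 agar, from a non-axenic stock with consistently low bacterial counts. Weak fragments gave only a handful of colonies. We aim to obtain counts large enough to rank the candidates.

The preliminary recipients were grown without LB, which probably halved both their harvest and their exconjugant yield per cell. We will therefore raise all recipients for four days on ½×L1 agar with 5% LB. The low bacterial load does not justify omitting it, and microscopy will screen for overgrowth.

Counts will be expressed per 10⁸ diatoms, relative to the same day's CEN6-ARSH4 control, and will not be pooled with the preliminary data. Since the benefit is thinly documented, we will verify it with that control on both media at equal recipient density.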